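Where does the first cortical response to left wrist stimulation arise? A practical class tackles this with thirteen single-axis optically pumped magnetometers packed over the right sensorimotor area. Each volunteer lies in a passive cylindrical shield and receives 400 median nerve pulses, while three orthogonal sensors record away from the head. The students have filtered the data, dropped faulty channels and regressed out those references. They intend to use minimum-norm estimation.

Add first-order homogeneous field correction, then test it against an uncorrected copy by signal-to-noise ratio (SNR).

**1. How is the correction applied?**

Put the n remaining sensors' unit orientations in an n × 3 matrix N. Multiply both recordings and lead field by M = I − N pinv(N), estimate covariances from the corrected epochs, and whiten at rank n − 3.

**2. Should the students undo it if their peaks shrink by half?**

That alone is no reason to. Over a small patch, brain fields look partly uniform, so some signal is subtracted. However, regression can leave so much interference that noise falls further still. Choosing the taller waveform can mean choosing a noisier, displaced source.

**3. What should settle the choice?**

Using identical trials and channels, they should compute |peak mean − baseline mean| / baseline standard deviation at sensors and sources. Suitable windows are 3 ms around the N20m and −200 to −100 ms. Improvement is not guaranteed, so the correction stays only if SNR rises across volunteers and the maximum lies near the central sulcus.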